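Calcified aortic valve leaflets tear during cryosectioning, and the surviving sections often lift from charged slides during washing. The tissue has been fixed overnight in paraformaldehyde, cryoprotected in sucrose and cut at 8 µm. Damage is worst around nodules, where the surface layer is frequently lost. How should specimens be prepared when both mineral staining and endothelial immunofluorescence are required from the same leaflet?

Split each fixed leaflet into adjacent strips running from base to free edge through the nodule, decalcifying one for immunofluorescence and leaving the other mineralised for tape-supported sectioning. Hard mineral is most likely catching the blade and pulling away the surface, leaving uneven sections that then wash off.

- For immunofluorescence, decalcify a 2 to 3 mm strip in 10% EDTA, pH 7.4, at 4°C with rocking. Change it every two days and allow one to three weeks, until a radiograph is clear or a needle passes easily through a spare edge. Avoid acids, which can damage epitopes.
- For mineral, skip EDTA and collect sections on Kawamoto cryofilm with a tungsten carbide blade. Stain with alizarin red or von Kossa directly on the film.
- For both, sink in 30% sucrose, then soak in equal parts sucrose and OCT overnight before embedding. Cut at 8 to 10 µm, around −20°C for decalcified tissue and −25 to −30°C for mineralised. Handle only the edges, since endothelium rubs off easily.
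- For adhesion, use Superfrost Plus Gold or chrome alum gelatin slides, dry for one to two hours, and wash flat with gentle drops. Avoid boiling retrieval.

Inspect a few sections before and after washing. Damage already present points to residual mineral or a nicked blade, while intact sections that lift need better drying or coating. Your existing blocks can be tried with tape straight away.

If both signals must come from one section, use undecalcified tissue on film and combine a fluorescent mineral probe such as OsteoSense with CD31 staining, including an unstained control for autofluorescence. If tape is unavailable, map the mineral by micro-CT, then decalcify and embed in paraffin.

Endothelium can be absent over nodules through disease or surgical handling, so include an uncalcified stretch as an internal control. Nuclear ERG staining helps distinguish surviving endothelial cells from edge artefact.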